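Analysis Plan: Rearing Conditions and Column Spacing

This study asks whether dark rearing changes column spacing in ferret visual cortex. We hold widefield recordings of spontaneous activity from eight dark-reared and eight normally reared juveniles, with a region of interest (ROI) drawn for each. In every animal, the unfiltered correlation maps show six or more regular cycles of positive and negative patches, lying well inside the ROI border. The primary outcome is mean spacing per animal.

The many obvious cycles well inside every ROI settle the choice of analysis. Wavelet estimates become doubtful when a map is broadly correlated and lacks clear repetition, because the edges of the masked plateau can then determine the wavelength. Such data require comparison with a uniform map passed through the same ROI. Here, both groups have a repeating interior pattern for the wavelet to fit, and it is visible before any filtering. We will therefore estimate and compare spacing directly, without a uniform-map control.

1. We will convert pixels to millimeters using each session's calibration and code the files so that the analyst does not know the rearing condition.

2. We will apply the same broad spatial filter, passing 0.05–3.2 mm, to all recordings. We will then compute correlation maps from a regular grid of seeds, using the same grid density throughout.

3. We will fit Morlet wavelets with k = 7 at 24 orientations. Wavelengths will advance in 0.005 mm steps over one common range that comfortably brackets the peak-to-peak distances visible in the maps.

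4. At each location, we will retain the wavelength with the strongest response. Averaging over locations and seeds will give one spacing per ferret. Seeds from the same animal will not count as independent observations.

5. We will compare the two sets of eight values with a two-sided Welch t-test. The report will include every animal's value, the group means and the 95% confidence interval of their difference, alongside representative maps with scale bars.

6. We will interpret a group difference as a difference in column spacing. If the interval includes zero, we will state how large a change remains compatible with the data.

Our conclusions will concern spontaneous activity at the age recorded, since these recordings do not measure visually evoked patterns.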